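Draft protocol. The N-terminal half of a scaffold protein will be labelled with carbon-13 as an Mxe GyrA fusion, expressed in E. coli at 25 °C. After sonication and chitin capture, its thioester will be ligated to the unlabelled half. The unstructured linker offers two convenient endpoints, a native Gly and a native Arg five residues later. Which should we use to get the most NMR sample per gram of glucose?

Comments. You want yield from the original feedstock, whereas the usual guide to this choice scores a single conversion. Such scores can reward the very property that wastes feedstock: a precursor that reacts easily when prompted may also decay while it accumulates.

Cleavage tables would pick Arg. Even at 25 °C, however, Arg, like Lys and Gln, can let 40–50% of the fusion hydrolyse before harvest. That labelled fragment runs through the chitin and cannot be ligated, so brisk cleavage of the remainder would flatter the construct.

Start with Gly. It can keep the cellular loss below about 10%, and its reputedly poor thiolysis can be quite adequate at high MESNA concentration. The supporting evidence is narrow and other laboratories' results are mixed, so add these steps before committing labelled glucose.

1. Clone the Gly junction, keeping Arg in reserve.
2. Express both unlabelled for six hours at 25 °C. Estimate losses from fusion and free intein on a thiol-free gel, correcting for mass.
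3. If both lose heavily, move the junction or try 18 °C, comparing intact fusion per litre.
4. Bind without thiols, then cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature.
5. Check the beads and trial-ligate near 1 mM. Proceed with Gly if it supplies enough product.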